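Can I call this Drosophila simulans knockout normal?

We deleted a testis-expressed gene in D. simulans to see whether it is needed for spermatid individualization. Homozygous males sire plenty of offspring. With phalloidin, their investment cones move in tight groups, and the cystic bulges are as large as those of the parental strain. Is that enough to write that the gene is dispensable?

Best answer: So far you can write only that males are fertile and cone movement appears normal. Everything you describe can coexist with complete failure in about half the cysts. Cones can travel without wrapping the spermatids, while the successful cysts supply sperm. The evidence is thin and comes from D. melanogaster, so check your species directly.

Cross-section testes from several knockout and parental males, two to four days old, for transmission electron microscopy. Young cysts normally share cytoplasm, so select mature ones, which lie centrally and have an electron-dense major mitochondrial derivative. Darkening starts before individualization, so use the parental strain to see how many unfinished cysts slip through.

Give each cyst two separate scores. For enclosure, ask whether every spermatid has its own membrane around one axoneme and its mitochondrial derivatives. For clearance, look for leftover cytoplasm, which even enclosed spermatids can retain in large fingers.

Report defective fractions per male, and call the knockout normal only if both match the parental strain within a margin you chose beforehand.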